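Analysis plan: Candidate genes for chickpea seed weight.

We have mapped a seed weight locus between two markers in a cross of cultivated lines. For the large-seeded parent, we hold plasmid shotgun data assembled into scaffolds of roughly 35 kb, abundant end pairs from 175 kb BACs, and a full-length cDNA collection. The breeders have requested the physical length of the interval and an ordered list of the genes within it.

BAC end pairs come from the two extremities of a long insert, so ours connect scaffolds about five positions apart. Even in abundance, they tend to thread neighbors into separate, overlapping chains. The chain carrying our markers could then show gaps where candidate genes belong.

We will therefore establish local order first. After using plasmid pairs from shortest to longest, we will align an independent draft of a collinear chickpea cultivar. It may be fragmented, since its breaks will seldom match ours. Hits passing an identity cutoff based on single-copy divergence will be chained into unique anchors. Scaffolds anchored in succession on one cultivar scaffold will be joined, given at least two pieces of support. Only order, orientation and approximate spacing will be borrowed, never sequence. Lacking such a draft, we will sequence 40 kb fosmid ends. BAC linking and map placement will follow.

Because the approach is not widely tested, we will check marker order, total span against genome size, and unplaced scaffolds for cDNA matches before listing genes. Interval length will be reported as approximate.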